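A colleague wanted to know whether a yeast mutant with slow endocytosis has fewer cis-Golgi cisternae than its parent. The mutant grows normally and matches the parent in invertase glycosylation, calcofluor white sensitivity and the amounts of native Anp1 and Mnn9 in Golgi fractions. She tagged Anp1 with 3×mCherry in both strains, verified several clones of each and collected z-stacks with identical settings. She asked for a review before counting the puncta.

Anp1 is a sound choice here, and she should go ahead with the count.

This marker becomes a problem when a mutation impairs glycosylation or Golgi recycling, as in ecm9Δ. Anp1 is a mannosyltransferase subunit, so a cell with weakened mannosylation may not tolerate a bulky tag on it. It also needs retrograde transport to stay in the Golgi, and its loss can make existing cisternae invisible. Such a mutant needs a marker outside the affected pathway, even if it grows well.

Her mutant, however, glycosylates normally and keeps its usual amounts of Anp1 and Mnn9 in the Golgi. The endocytic defect has left intact the processes on which the marker depends. Changing markers would cost her new strains and give up an established cis-Golgi label.

She should code the image files to hide the genotype, apply one detection threshold and count puncta through the whole volume of each cell. She can then compare the strains, with independent cultures as replicates, and read the counts as cis-Golgi cisternae in the usual way.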